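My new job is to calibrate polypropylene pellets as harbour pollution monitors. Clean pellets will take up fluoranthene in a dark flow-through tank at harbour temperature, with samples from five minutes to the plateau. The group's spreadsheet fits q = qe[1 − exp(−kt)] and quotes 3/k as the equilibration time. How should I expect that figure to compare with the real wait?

The pellets won't exhaust the water, because the tank keeps renewing it. What catches my eye is a structure that nobody gets to test. Any error in it must surface in the estimated quantities. Freezing a rough cell family tree and refitting its dates can exaggerate growth that way, possibly because misplaced cells push divisions early.

Here the untested part is a single exponential from zero. Pellets often absorb quickly while their internal diffusion layers form, and k will rise to swallow that. I expect the quoted wait to be too short, so we'd retrieve unequilibrated pellets and understate pollution.

A tidy fit won't exclude even a tenfold overestimate of k. I'll add a free intercept, delete the (0,0) row and refit. Then I'll model the transient explicitly, compare early residuals, and check the revised wait against the observed plateau.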